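Whatever is added to observe a living system may also act on it. Anaesthetic used to keep zebrafish embryos still during mild heating silences a fluorescent reporter of the heat shock gene hspb11, probably by preventing the muscle activity that triggers it. A real response therefore goes unseen.

The error can also run upward. Slow calcium sensors, strongly expressed to reveal firing in the mouse dentate gyrus, make those neurons more excitable and can provoke seizures. The mechanisms differ, but both observations describe treated animals.

**Worked case**

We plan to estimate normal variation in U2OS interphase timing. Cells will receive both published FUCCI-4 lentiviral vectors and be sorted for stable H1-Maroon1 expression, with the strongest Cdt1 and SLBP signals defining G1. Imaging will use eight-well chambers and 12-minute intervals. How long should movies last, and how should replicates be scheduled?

Every replicate would inherit the same resident probe, so repetition cannot expose its influence. The histone fusion, like the calcium sensor, is expressed continuously, and unlike anaesthetic it cannot be withheld until readout. Limited evidence indicates that it impairs U2OS proliferation, possibly through chromatin. Longer movies could merely document an artificial delay.

First delete H1-Maroon1 before packaging, leaving three reporters sufficient for G1, S and G2. Move the G1 gate to modest Cdt1 and moderate SLBP, since the brightest cells are often quiescent or senescent. After checking growth against parental cells, pilot a movie of about 64 hours, expecting most G1 cells to cycle within half that time. Freeze stocks early, and run independent replicates within a month of thawing and re-sorting.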